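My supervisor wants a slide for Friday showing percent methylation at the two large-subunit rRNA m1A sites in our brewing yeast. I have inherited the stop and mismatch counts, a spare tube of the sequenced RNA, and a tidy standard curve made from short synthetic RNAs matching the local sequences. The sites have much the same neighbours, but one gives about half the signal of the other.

I cannot call that half the methylation. Reverse transcriptase can read m1A as ordinary A more often at one site, despite similar neighbours, and the synthetic curve may not describe native rRNA. Friday's slide will show each site, unranked, between its background-corrected signal and 100%, assuming unbiased cDNA recovery. For real percentages, I will isolate each site's fragment from the spare tube, run nucleoside LC-MS with an isotope-labelled standard, and multiply m1A per total adenosine by the fragment's adenosine count. Evidence for uneven detection is thin, but this checks it directly.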